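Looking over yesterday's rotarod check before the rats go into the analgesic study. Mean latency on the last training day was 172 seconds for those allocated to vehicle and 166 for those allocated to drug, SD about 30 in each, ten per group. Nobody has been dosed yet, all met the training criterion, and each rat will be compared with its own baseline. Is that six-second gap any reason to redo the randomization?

No, keep the allocation. With an SD of 30 and ten rats per group, the standard error of the difference is about 13 seconds, so a six-second gap is well within what randomization ordinarily produces. All the rats met criterion, and comparing each with its own baseline takes account of where it started.

Go ahead with dosing, keeping the rod settings and time of day the same and the tester blind to treatment. If the analysis plan is still open, use post-dose latency as the outcome with baseline as a covariate, which handles chance imbalance and is usually a little more precise than change scores.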